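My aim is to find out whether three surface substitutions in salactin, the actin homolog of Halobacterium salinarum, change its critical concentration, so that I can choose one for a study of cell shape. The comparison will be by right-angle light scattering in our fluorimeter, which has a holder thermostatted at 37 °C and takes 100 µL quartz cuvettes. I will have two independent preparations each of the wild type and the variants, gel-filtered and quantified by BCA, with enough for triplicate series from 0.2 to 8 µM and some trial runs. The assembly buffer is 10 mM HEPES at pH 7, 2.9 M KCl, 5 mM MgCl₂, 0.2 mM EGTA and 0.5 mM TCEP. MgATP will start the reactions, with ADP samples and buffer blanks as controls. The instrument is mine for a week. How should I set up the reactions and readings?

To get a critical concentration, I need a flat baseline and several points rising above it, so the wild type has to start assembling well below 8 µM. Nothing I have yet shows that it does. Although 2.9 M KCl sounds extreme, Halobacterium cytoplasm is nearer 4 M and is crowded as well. Would a flat trace mean no polymer, though, or polymer that I cannot see? Scattering depends on particle size, so short filaments could escape it, while pelleting would separate the two possibilities. Nothing in my setup predicts which applies. The experimental evidence, though sparse, indicates that salactin assembles from around 1 µM in this salt but can remain undetectable by scattering until a crowder is added. Bundling is the suggested reason.

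I'll pilot 8 µM wild type with 3 mM MgATP, with and without 17.6% PEG 8000, beside matching ADP samples and blanks. PEG can bring KCl out of solution, so I'll watch for crystals while finding a level that separates ATP from ADP. All the series will use that one condition, read after three hours in tubes at 37 °C. I'll choose a variant whose apparent breakpoint shifts in both preparations, and check it against wild type by PEG-free pelleting, since crowding itself can alter the threshold.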